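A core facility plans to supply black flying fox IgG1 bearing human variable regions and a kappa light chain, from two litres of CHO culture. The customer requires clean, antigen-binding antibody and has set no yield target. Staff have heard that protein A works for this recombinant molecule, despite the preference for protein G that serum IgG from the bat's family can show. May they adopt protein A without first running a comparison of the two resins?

Yes. With this host, light chain and type of variable region, black flying fox IgG1 purifies on both resins. The preparations look alike on gels and by size exclusion, and antibody from protein A performs at least as well in an antigen ELISA. The behaviour of serum is a poor reason to reject it.

Apply the clarified medium to the column and wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Release the antibody with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, confirming the pH beforehand because acetate has little buffering power at that value. The product should show reduced chains of about 50 and 25 kDa and elute like human IgG1 on size exclusion. The two resins need not give the same yield, so hold the flow-through in case any antibody has to be recovered.

A lambda chain, native bat variable regions or a different host would call for examining protein A flow-through before scale-up. Another subclass or species would call for small columns of both resins. This order involves none of those changes, and the facility should proceed with protein A.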